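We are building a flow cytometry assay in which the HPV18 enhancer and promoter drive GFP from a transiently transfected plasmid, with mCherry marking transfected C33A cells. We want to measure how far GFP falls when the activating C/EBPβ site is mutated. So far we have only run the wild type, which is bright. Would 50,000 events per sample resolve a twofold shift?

That is plenty of events, but the two histograms may sit on top of each other. GFP depends on the same transcriptional machinery as luciferase, and C33A appears to make little use of this activating site. Its shortage of BRM and BRG1, which help C/EBPβ work, is a plausible but unproven cause. A bright wild type can reflect other factors driving the enhancer.

Spend your next run on choosing the host. Put both constructs into HeLa as well as C33A, including an established activating-site mutant as a control. Gate on matched mCherry levels, take median GFP/mCherry, and calculate mutant over wild type separately for each line. As a rough guide, anticipate about 0.25 in HeLa and about 1 in C33A. Findings differ among groups, so confirm this on your cytometer.

Do not qualify C33A by showing that extra C/EBPβ brightens it, because that can happen without the site contributing normally. Once a host shows a mutation-dependent drop, base replication on variation between independent transfections. Events from one tube are not independent experiments.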